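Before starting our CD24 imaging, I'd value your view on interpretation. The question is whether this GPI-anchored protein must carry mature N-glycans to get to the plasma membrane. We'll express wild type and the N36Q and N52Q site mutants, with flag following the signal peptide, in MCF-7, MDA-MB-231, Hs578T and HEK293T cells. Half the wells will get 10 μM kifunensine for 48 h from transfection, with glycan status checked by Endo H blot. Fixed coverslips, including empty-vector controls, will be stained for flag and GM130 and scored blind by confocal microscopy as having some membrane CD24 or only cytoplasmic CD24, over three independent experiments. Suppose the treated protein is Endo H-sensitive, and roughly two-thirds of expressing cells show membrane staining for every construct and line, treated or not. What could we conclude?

My first thought is about what the staining assumes. Routine immunofluorescence was worked out on proteins that fixative crosslinks firmly enough to survive permeabilization. CD24 is a tiny, heavily glycosylated peptide with few amines and only a lipid anchor, so the permeabilization needed for GM130 could strip some from the surface. That could inflate the cytoplasmic-only group, and I wouldn't treat the remaining third as true trafficking failures. To overturn the result, though, processing would have to create convincing rims from retained protein in four cell lines. Loss of signal is far likelier, so I trust the positives.

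I also wonder about kifunensine acting on every N-glycosylated protein in the cell, which might disturb GPI-anchored protein delivery generally. That would complicate a loss of membrane staining, but here there is no loss to explain.

Could a pool that escaped the drug supply the rims? Treatment starts at transfection, so there is essentially no earlier tagged protein, and the blot shows Endo H sensitivity. A resistant pool too small to see on the blot is unlikely to sustain the same frequency of positive cells in every line.

I would conclude that CD24 does not need mature, complex N-glycans to reach the plasma membrane in these four lines, and that neither N36 nor N52 is individually required. That stops short of showing that N-glycans are dispensable altogether, since kifunensine leaves high-mannose chains and each single mutant keeps the other site; a double mutant would address that. The yes-or-no score also doesn't establish equal amounts or rates of delivery. If amounts matter later, I would measure flag on intact cells by flow cytometry, but the answer to the question posed stands without it.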